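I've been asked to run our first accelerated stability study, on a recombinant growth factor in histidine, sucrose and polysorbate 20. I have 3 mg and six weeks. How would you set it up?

I'd run four temperatures for four weeks, leaving two for setup and final assays. Assuming about 0.5 mg/mL, make 40 aliquots of 100 µL in tightly sealed low-binding tubes, using 2 mg and keeping 1 mg for assay development and repeats. Use your intended concentration and container if practical.

- Test three aliquots at time zero and keep five at −80 °C as references.
- Pull duplicates from 40 °C at days 3, 7, 14, 21 and 28.
- Pull duplicates from 25 °C and 5 °C at days 7, 14 and 28.
- Use the remaining ten for five freeze and thaw cycles, overnight shaking, mild peroxide oxidation and spares.

Check the melting onset first, and lower the top temperature if it isn't at least 10 °C below that. Measure it in the full formulation, polysorbate included, since mild detergents lower some proteins' melting points while raising or barely changing others. Keep everything dark, with buffer blanks alongside, since ageing histidine and polysorbate can produce their own peaks.

At each pull, check appearance, concentration, size exclusion for aggregates, reversed phase for chemical changes, and reduced and nonreduced SDS-PAGE. Run potency on the initial and final samples against the frozen reference. Weigh tubes before and after storage, because evaporation can hide protein loss.

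Set your limits beforehand, for example a two percentage point rise in aggregate. The study will show how the protein degrades, but keep spares at 5 °C, as shelf life needs real-time data.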